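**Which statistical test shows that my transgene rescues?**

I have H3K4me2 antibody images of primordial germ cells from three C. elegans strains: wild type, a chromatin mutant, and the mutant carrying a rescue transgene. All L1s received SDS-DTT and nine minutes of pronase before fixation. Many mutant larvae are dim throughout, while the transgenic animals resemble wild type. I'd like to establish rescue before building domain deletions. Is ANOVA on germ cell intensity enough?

**Best answer**

First establish that antibody got into the mutant. Strains without any reported cuticle defect can differ widely in the pronase time they need. Some take 7 minutes, others take 15–30, and occasionally one is still closed at 30. A slow mutant and a fast transgenic line would look just like loss and rescue, and ANOVA cannot tell the difference. Since your mutants are dim throughout, I would repeat the preparation, taking every tube to the same visible state.

1. Start with similar packed pellets. About 5 µL is enough, and 40 µL is the maximum.
2. Wash in water. Add 200 µL freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose) for exactly 2 minutes. Add 800 µL egg buffer, spin for 1 minute at 16,000 × g, and wash five times in egg buffer.
3. Digest at room temperature in 100 µL of 15 mg/mL pronase E in egg buffer, drawing the suspension through a 25-gauge needle a few times a minute.
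4. **Look at 1–2 µL from every tube every few minutes, and stop each as soon as fragments and single cells increase.** The cells resemble dust at 100×. You want only partial dissociation.
5. Stop with 900 µL L-15 containing fetal bovine serum and note the time. Spin for 3 minutes at 1,300 × g, wash twice in that medium, and fix.
6. After staining, confirm somatic signal. Within single slices, divide each germ nucleus's mean intensity by that of its nearest somatic nucleus, and average per worm. This assumes your mutation spares the somatic mark.

Then compare mutant with wild type, and transgenic with mutant, across independent preparations.

The timings come from one laboratory, and their effect on staining wasn't systematically tested, so check whether ratios track digestion time within a strain. If the mutant remains intact at 30 minutes, its blank staining is a technical failure. Try an independently constructed line before making deletions.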